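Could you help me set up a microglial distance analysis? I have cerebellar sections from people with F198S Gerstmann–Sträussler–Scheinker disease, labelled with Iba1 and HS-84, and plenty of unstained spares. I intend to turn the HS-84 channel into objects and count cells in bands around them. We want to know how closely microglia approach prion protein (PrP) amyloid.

Rebuild your objects before measuring distances. HS-84 can leave F198S cores unlabelled while outlining material around them, probably amyloid-β (Aβ). Cells apparently touching PrP amyloid could therefore lie tens of micrometres from it.

Pair Iba1 with thioflavin S on your spares. Verify each core by mid-region PrP immunostaining on a neighbouring section, and use an Aβ antibody to exclude rims, which thioflavin S also stains. Start your bands at the verified core edge. This behaviour is documented only sparsely, so double label some HS-84 sections for Aβ to see what your original objects contained.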